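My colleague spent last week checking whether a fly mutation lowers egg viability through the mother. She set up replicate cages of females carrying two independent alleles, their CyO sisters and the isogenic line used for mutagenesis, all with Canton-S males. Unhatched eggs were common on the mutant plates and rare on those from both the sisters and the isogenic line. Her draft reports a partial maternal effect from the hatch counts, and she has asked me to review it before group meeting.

Keep the conclusion and finish the ordinary hatch-rate analysis. Such counts can mislead when the inbred progenitor has a fertility defect of its own. Comparing with that parent can then hide an effect, and comparing with balancer sisters can overstate it. The remedy in that case is to stage timed embryos and analyze them with and without the background arrests. Here, unhatched eggs were rare in the isogenic line as well as in the sisters, so either control gives the same answer.

First, confirm from the notebook that all cages received males from the same stock and that plates were scored after 48 hours at 25°C. This keeps the paternal contribution comparable and gives slow embryos time to hatch.

Second, check that the totals reach about 300 to 400 eggs per genotype, and collect more if they fall short. Keep the counts for each cage separate, since eggs from one cage share mothers and conditions.

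Third, calculate hatching as one minus the fraction unhatched. Plot every cage, with the two controls side by side so that readers can see their agreement.

Fourth, estimate the mutant's deficit against each control, with confidence intervals. A binomial model that allows for variation among cages is suitable. Keep all eggs in the analysis, since there is no background arrest class to justify an exclusion.

Fifth, state that the mothers carried two independent alleles. Unrelated recessive mutations induced on either chromosome should be complemented, which strengthens the link to this gene.

Finally, limit the claim to what was measured, which is that eggs from mutant mothers hatch less often despite having wild-type fathers. The counts do not reveal whether those eggs fail at fertilization or later. Staining could address that in future work, but she does not need it to present this result.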